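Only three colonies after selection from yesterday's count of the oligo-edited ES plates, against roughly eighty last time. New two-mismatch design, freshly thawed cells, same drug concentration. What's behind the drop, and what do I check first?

My best bet is the new design, particularly if these cells have working mismatch repair, with the recent thaw a close second. First check the oligo order against the targeted allele, making sure that it's the same strand as before and that the second change doesn't spoil the resistance codon or reading frame.

The causes worth considering are these:

- Mismatch repair may be removing the edit. Two mismatches are usually still recognised, and any protection in the old design, such as an LNA at the mismatch, may not cover the new one. Restore that design and add the second change separately, or transiently knock down Msh2 or Mlh1, accepting some background mutations. Skip this if your line is repair deficient.
- The cells may not have recovered. Oligo editing depends on replication, and freshly thawed cells tolerate transfection and selection poorly. Give them two or three passages and transfect while they're growing fast.
- The new oligo may anneal poorly or be at the wrong concentration. Measure its A260, and if either mismatch is near an end, reorder with about 15 matched bases on each side.

To tell these apart, transfect the old and new oligos side by side into recovered cells, in duplicate, with a no-oligo control. Keep the oligo amount and recovery time as in the good run, and plate a few hundred cells from each without drug to correct for survival.

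If only the old oligo works, blame the new design or its synthesis. If both work, it was probably the thaw or a poor transfection. If neither does, try fresh reagent, drug and another vial of cells.

Meanwhile, keep the plates for another three or four days, since stressed cells form colonies late. Pick the three and sequence both positions, because they could be background, but one correct clone may be all you need. If the design stays inefficient, use it as a donor with a nearby Cas9 cut.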